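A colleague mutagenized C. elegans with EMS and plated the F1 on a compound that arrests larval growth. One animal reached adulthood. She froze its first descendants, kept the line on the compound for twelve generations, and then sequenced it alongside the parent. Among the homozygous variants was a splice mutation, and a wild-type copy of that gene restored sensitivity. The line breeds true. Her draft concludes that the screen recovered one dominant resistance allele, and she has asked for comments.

The work explains generation twelve, but the founder needs another look. Rescue suggests a recessive loss of function, yet the F1 was presumably heterozygous. It may have survived by being heterozygous for a second recessive mutation in the same pathway or complex, which is called nonallelic noncomplementation. Once selection fixed the splice allele, that partner would be dispensable, and it would be purged if its homozygotes were dead or sterile. The line would still breed true and be rescued by one gene.

The most useful revision is to sequence the first freeze, without backcrossing, against the parent. Keep heterozygous calls, including those well below an allele fraction of 0.5 and those in essential genes. Narrow the list by mapping, then knock down every candidate in wild type on the compound, remembering that negative RNAi excludes nothing.

Also recreate the splice allele. If its heterozygotes survive as the founder did, the draft stands. Otherwise, compare many double and single heterozygotes at the original dose. Evidence for partner loss is thin, so these crosses should decide the wording.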